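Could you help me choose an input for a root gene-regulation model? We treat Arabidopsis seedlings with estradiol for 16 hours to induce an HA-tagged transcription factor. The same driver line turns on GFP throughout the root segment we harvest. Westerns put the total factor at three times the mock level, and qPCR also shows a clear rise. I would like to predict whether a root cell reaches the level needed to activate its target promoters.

Numbers like yours come from grinding thousands of cells into one extract. A modest rise everywhere and a large rise in a few cells can give identical bands, and qPCR averages too. GFP cannot settle the matter, because your factor may be translated or degraded differently. How often that happens in roots is uncertain, so look directly.

Immunostain treated and mock roots for HA, matching seedling age, dose and timing. Locate every cell with a nuclear counterstain and record unsaturated, background-subtracted intensities. If the whole distribution moves together, keep threefold.

Otherwise, set a cutoff from the mock roots and score the responding fraction, f, in each seedling. With bulk ratio B, responders average R = 1 + (B − 1)/f. If a fifth responded, they would sit at elevenfold. This assumes that the rest are unchanged and that cell sizes and baselines are similar, which needs checking across root layers.

Vary the cutoff and bootstrap over biological replicates. Predict promoter activity separately for responders and nonresponders, then weight those outputs by their fractions.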